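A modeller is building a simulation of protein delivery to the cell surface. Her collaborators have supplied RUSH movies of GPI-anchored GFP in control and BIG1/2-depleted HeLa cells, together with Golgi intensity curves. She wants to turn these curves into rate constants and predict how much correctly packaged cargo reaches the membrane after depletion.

Her prediction needs the sorted flux, but the curves measure total flux:

J = (k_sorted + k_tubule) × Golgi cargo.

When BIG1/2 function falls, microtubule-dependent tubules can carry cargo away apparently unsorted. Setting k_sorted = 1/τ counts that drainage as correct packaging and inflates the prediction.

She therefore needs recordings with the tubule term suppressed. Both groups should be imaged with and without 10 µM nocodazole, present from four hours before release onward. After confirming control export and measuring arrival separately, she should mask every stack and fit A·exp(−t/τ) + C from the peak, reporting retention if there is no decline. A depleted/control τ ratio that grows in nocodazole supports including a bypass. Tubules shared with a normally separate cargo in untreated cells support calling it unsorted, although existing evidence for mixing is limited.

Nocodazole is nonphysiological, so its rates cannot simply become the model's normal rates. She should leave the split between routes uncertain and report a range of predictions.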